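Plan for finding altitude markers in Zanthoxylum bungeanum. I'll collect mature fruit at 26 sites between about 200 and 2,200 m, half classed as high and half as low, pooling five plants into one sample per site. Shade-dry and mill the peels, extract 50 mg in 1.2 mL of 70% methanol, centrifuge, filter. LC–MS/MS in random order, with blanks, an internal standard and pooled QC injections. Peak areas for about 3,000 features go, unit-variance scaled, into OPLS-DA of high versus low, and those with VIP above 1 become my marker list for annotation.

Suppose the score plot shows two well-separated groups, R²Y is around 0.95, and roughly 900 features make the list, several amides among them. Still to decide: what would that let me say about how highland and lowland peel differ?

This would let me say almost nothing yet about altitude. With 3,000 features and 26 samples, OPLS-DA can separate random labels and reach a similar R²Y. Squared VIP scores average one by construction, so noise alone could put roughly 900 features above the cutoff. Amides are common in this peel and would appear on a chance list too. Pooled QCs only establish analytical stability.

I'll calculate cross-validated Q², keeping scaling and selection within each fold, and compare it with about 1,000 label permutations. I'll also test individual features with false discovery rate control. Survivors, including any amides, become candidate markers to confirm at new sites.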